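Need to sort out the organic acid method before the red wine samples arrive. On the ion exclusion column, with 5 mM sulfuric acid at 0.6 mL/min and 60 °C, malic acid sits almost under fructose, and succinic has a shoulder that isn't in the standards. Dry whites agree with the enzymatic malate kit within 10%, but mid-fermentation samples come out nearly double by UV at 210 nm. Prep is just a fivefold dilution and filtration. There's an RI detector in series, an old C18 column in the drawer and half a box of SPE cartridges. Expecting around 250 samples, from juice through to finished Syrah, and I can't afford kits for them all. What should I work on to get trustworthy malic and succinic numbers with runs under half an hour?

Work first on removing the sugars. Fructose absorbs weakly at 210 nm, but at tens of grams per litre it rivals malic acid, which explains why only your dry wines agree.

Check what the cartridges are. Strong anion exchangers retain acids and let sugars through, whereas C18 or polymeric reversed phase removes phenolics but leaves fructose. As a starting point, condition a 500 mg anion exchanger with methanol and water, load 0.5 mL of sample diluted and adjusted to pH 7 to 8, and wash with water. Elute with about 3 mL of 0.25 M sulfuric acid and make up to 5 mL. Check a second elution for leftover acids.

Before buying more, try using both detectors, which could spare you most of that prep. Malic acid and fructose have very different UV to RI ratios, so calibrate each on both, integrate the combined peak and solve the two simultaneous equations. This is weakest with high sugar and low malic, so use SPE wherever it disagrees with the kit.

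The succinic shoulder is probably shikimic acid, which elutes nearby and absorbs so strongly that traces show in UV. Spike some in to check. If the shoulder disappears on RI, simply quantify succinic there. A phenolic is the other candidate, and would be removed by passing acidified sample through C18 SPE, which is worth trying for the Syrah anyway.

Also spend a day comparing 45 and 60 °C with 2.5 and 10 mM acid, watching the pressure, since the acids shift more than the sugars. Runs should take about 25 minutes, allowing ethanol to clear. Keep the old C18 column as a fallback with phosphate buffer at pH 2.5, provided it tolerates fully aqueous eluent.

Validate on juice, mid-fermentation and finished red samples, aiming for 90 to 110% spike recovery and agreement with the malate kit on about 15 samples. Check a few by succinate kit too, because good recovery won't reveal a coeluting peak.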